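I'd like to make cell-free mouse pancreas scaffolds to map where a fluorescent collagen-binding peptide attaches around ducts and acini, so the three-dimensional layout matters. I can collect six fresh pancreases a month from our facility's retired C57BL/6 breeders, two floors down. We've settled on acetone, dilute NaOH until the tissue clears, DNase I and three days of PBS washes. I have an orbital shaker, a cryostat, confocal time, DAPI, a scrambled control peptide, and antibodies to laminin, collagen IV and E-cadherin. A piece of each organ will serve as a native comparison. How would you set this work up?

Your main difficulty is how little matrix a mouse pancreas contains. Sparse matrix needs gentle handling, but whether it can stand without cells also depends on how mature it is. What age are the donors? Retired breeders are fully grown, so their collagen and basement membranes have had months to assemble and crosslink. Nothing about that source calls for reinforcing the tissue or redesigning your method.

I would run it as you have planned. Set aside a native piece of each fresh organ, defat the remainder in acetone, and lift it out of the NaOH as soon as it clears. Follow with DNase I and three days of PBS, keeping the shaker slow.

Your existing reagents cover the checks. Compare thick cryosections with the native pieces for loss of nuclear DAPI and E-cadherin staining, and for open acinar and ductal spaces bounded by unbroken laminin and collagen IV. In scaffolds that pass, map the peptide against those outlines by confocal microscopy, with the scrambled peptide on neighbouring sections and each mouse counted as one replicate.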